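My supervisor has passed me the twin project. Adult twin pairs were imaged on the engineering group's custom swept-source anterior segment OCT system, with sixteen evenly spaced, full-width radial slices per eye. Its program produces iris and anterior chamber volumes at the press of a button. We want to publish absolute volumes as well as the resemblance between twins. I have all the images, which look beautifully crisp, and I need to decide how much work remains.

Crisp pictures tell me little about where the program drew its lines. This machine faces the same optics as a commercial one: pigment dims the iris root and rear surface, and the pupil rim runs into the lens. I should expect missing iris. Twins could match closely while both readings were too low, and rescanning would repeat the omission.

On commercial software the shortfall can be around 3-3.5 µL, approaching a tenth of the iris, against a chamber excess near 1%. I cannot assume those amounts for our system, so I need an offset of my own.

First I will choose a subset covering narrow and wide angles, since both are affected, and save the untouched readings.

Then I will go through all sixteen slices per eye, taking the root out to where it joins the ciliary body. That deserves most of my time, because it is the likeliest error and a peripheral sliver sweeps out a large ring. Next I will extend the iris to the pupil rim and the outer edge of the posterior pigment epithelium. For the chamber, I will bring any recess placed on the ciliary body forward to the real apex, then fix the front of the lens. A labmate will check every outline.

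Each volume is then V ≈ (π/16) Σ(A × r) over the 32 half-slices, with A the traced area in mm² and r its centroid's distance from the scan axis in mm, giving µL. If an iris gets smaller, or a chamber moves by more than a few percent, I will reopen that tracing.

Finally, I will average the corrected-minus-automatic differences and apply them to the other eyes, reporting those volumes as estimates. I will test our conclusions across the spread of differences, and trace everything if they prove sensitive. The write-up must admit that the root is uncertain by hand too.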